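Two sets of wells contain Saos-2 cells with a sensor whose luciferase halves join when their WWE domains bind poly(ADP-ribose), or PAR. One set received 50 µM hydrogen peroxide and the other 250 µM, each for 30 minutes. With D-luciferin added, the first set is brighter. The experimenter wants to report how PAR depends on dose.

Reporting less PAR at 250 µM would mistake lost light for lost polymer. Approximately, light equals assembled enzyme multiplied by output per enzyme. Peroxide increases assembly through PAR, but beyond about 50 µM it appears to cut output, so the product can fall while PAR stays high. A matched R163A WWE mutant cannot bind PAR and therefore exposes changes in output alone. It follows that you should test both lines at doubling doses from about 3 to 200 µM, divide each mean by its vehicle mean, and infer PAR only where the sensor climbs and the mutant holds steady.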